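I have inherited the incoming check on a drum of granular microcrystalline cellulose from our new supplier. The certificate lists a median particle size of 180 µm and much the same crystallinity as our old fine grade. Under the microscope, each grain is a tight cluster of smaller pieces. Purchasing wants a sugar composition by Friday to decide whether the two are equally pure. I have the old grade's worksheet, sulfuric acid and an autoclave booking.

Above all, I must ball-mill this powder and let it swell for four hours at room temperature. Clusters like these can survive the customary hour whatever the crystallinity says. I would then recover too little glucose and wrongly blame the supplier for extra hemicellulose.

After milling and drying, I'll weigh three portions of about 5 mg and work 50 µL of 72% (w/w) acid into each, stirring now and then. Afterwards, each gets 1.45 mL of water and an hour at 121 °C beside recovery standards. I'll spin them down and look for residue before injecting.

For each sugar, I'll multiply concentration by hydrolysate volume, dilution factor and 0.90 (hexoses) or 0.88 (pentoses). Dividing by dry mass and fractional standard recovery, then multiplying by 100, gives percentages that should total nearly 100.

Will xylan and mannan survive? They should, but four hours is only a thinly supported starting point. I'll add one-hour tubes and the old grade, watching for glucose gained or xylose lost. If several percent stays missing, I'll check lignin and extractives and state the deficit.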